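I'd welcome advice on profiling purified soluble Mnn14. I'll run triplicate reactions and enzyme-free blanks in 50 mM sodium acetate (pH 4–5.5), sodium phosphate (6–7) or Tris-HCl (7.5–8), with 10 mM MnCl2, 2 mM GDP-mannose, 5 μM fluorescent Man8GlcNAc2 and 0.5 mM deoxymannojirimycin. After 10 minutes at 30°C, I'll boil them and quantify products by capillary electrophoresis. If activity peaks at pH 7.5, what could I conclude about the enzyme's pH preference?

If your optimum proved wrong despite clean blanks and tight triplicates, I would look first at the buffer change between pH 7 and 7.5. Your apparent peak is the first point without phosphate, and enzyme-free blanks cannot reveal suppressed activity.

Phosphate might inhibit Mnn14 directly, but the more predictable problem is its reaction with your cofactor. Mixing 50 mM phosphate with 10 mM MnCl2 at pH 6–7 greatly exceeds the solubility of manganese phosphate. With phosphate in fivefold excess, most of the manganese can precipitate, increasingly so toward pH 7, while acetate and Tris leave far more available. Even a twofold loss of activity could displace a broad optimum, and free manganese could fall by well over tenfold. The middle of your curve is therefore likely to be depressed, with an artificial jump on entering Tris.

You could conclude only that Tris at pH 7.5 was the best mixture tested. The true optimum might be there, but could easily lie at 6.5 or 7. Repeat the profile with MES, MOPS and HEPES at overlapping pH values, adding fresh MnCl2 and checking the final pH at 30°C. Comparing phosphate with MOPS at pH 7 would show the size of the distortion.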